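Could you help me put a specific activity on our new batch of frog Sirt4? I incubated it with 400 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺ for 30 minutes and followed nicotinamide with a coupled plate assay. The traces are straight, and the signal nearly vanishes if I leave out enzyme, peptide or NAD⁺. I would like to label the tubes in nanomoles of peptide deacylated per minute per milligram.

Most people would subtract the no-peptide slope and divide by the amount of enzyme. Here that could overstate activity roughly 2.5-fold, because HMG peptide also prompts Sirt4 to hydrolyze NAD⁺ without removing the modification. This side reaction needs all three components, so your omission controls cannot expose it.

Repeat the incubation, taking aliquots at zero and 30 minutes into equal volumes of 0.5% trifluoroacetic acid. Quantify modified and deacylated peptide against standards by HPLC or LC-MS, allowing for the dilution, and confirm that the loss of one matches the gain of the other. Measure nicotinamide under identical conditions over that interval.

Calculate f = deacylated peptide formed / blank-corrected nicotinamide released, and multiply your apparent specific activity by f. Include an acetyl peptide, which should give f near 1. If it falls short too, examine your standards and recovery.

Until then, you can pencil in 0.4 times the apparent activity. That factor rests on little evidence and may not fit your enzyme and peptide, so use your measured value for the final label.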